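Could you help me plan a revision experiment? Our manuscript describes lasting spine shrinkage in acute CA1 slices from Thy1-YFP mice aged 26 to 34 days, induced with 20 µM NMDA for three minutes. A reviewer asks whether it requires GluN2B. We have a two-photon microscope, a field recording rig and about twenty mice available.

Build the experiment around conantokin-G, which competes with agonist at GluN2B. Agonist binding drives this structural response even without ion flow. Your reviewer may expect Ro 25-6981, but that allosteric inhibitor can remove half the NMDA receptor response without touching shrinkage, so it cannot exclude GluN2B.

1. Assign eight or nine mice each to vehicle and 2 µM conantokin-G. Pretreat slices for 40 minutes before recording, and include the treatment in every subsequent solution.
2. Follow about 15 spines across several dendritic segments, every 4 minutes, for 30 minutes before NMDA and an hour afterward.
3. Subtract background from integrated spine fluorescence, correct for overall brightness, and normalize to baseline. Discard runs with fitted baseline drift above 7%.
4. Compare animal means at 50–60 minutes. Expect only about a quarter of the usual shrinkage if GluN2B is required.
5. If shrinkage remains, test the peptide on field potentials in 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. They should fall by roughly two-thirds.

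Write "GluN2B-containing receptors" in your reply, because the peptide also inhibits mixed GluN2A/GluN2B assemblies.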